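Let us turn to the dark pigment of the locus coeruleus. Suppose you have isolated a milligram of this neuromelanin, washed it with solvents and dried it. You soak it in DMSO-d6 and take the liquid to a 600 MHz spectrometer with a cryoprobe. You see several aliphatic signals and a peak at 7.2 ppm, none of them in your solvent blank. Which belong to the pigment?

Most people would assign them all. But only about 5% of the pigment dissolves, so loosely held compounds look prominent on any probe, and a blank never touches the pellet carrying them. Keep that pellet and extract it two or three more times, stirring very slowly in fresh DMSO-d6 for 48 hours without sonication. Record identical, long, water-suppressed acquisitions. Expect the 7.2 ppm peak to wash out, so don't call it melanin. Then measure diffusion, and distrust anything moving faster than the persistent dolichol signal at 5.1 ppm. Assign peaks only afterwards.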